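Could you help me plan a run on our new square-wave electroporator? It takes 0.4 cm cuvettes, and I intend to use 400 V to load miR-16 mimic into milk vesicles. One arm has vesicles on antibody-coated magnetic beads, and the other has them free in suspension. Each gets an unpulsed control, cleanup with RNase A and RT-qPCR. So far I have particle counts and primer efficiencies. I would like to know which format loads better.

As planned, the comparison would mislead you. The beads adsorb mimic that partly withstands washing and RNase A. That arm could therefore appear to hold more cargo while showing almost no gain from pulsing.

Pretreat the bead arm with poly(A) carrier RNA at 25 µg/mL for 5 minutes at room temperature, and only afterwards add mimic to 10 ng/µL. The carrier can remain, although you should check compatibility if your assay uses poly(A) tailing. Keep it out of the free arm, where it can reduce measured loading.

Next, widen your field range. Across 0.4 cm, 400 V gives 1 kV/cm. Add 1,200 V to reach 3 kV/cm, which should load more, provided short pulses in buffer alone do not arc.

Include unblocked, unpulsed vesicle-beads to see how much background the carrier removes, and use detergent plus nuclease to test encapsulation. Judge each arm against its own matched control, remembering that different backgrounds make fold enrichments unsuitable for ranking formats directly. Blocking cleans up the measurement without increasing uptake, and these settings are unproven for your vesicles and instrument.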